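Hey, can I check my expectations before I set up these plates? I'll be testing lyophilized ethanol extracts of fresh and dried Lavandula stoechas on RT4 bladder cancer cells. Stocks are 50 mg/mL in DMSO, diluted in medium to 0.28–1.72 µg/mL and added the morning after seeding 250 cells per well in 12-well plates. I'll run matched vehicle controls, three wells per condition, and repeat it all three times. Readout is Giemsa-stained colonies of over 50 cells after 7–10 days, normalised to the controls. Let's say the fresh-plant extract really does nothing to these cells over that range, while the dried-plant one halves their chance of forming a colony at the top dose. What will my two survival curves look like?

If these curves misled you despite healthy-looking controls, one suspect would be DMSO, since sparse cells can be sensitive and normalisation would hide a shared loss. But 1.72 µg/mL from 50 mg/mL is about a 29,000-fold dilution, leaving 0.0034% DMSO. That is roughly thirty times below the commonly tolerated 0.1%, and your vehicle wells match it, so it should affect neither baseline nor comparison. Just use intermediate dilutions, since the top dose needs only 34 nL of stock per mL.

The other suspect is the scoring threshold. RT4 cells grow fairly slowly in tight islands, and passing 50 cells takes about six doublings. Stopping too early could leave few scorable colonies and make a growth delay look like killing. That would show up as small control colonies, though, so seed a good single-cell suspension and expect to need the later end of your window. An inactive extract would still track its controls.

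You should get the curves you expect. The fresh-plant curve will stay flat around a surviving fraction of 1.0, with some points slightly above or below it. The dried-plant curve will fall to about 0.5 at 1.72 µg/mL, probably with intermediate values at lower doses, although your assumption doesn't fix its shape. For illustration, a 30% plating efficiency would give about 75 colonies in control and fresh-extract wells, against 38 at the top dried-extract dose. Counting noise will be roughly six to nine colonies per well, so your design should separate them clearly.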